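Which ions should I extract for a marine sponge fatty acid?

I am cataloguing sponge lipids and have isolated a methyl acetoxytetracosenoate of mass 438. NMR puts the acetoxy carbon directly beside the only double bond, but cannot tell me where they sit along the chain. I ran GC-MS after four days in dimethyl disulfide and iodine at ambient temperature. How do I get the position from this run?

Start with m/z 426. The familiar calculation predicts an adduct at 532, but allylic acetates mainly trade acetate for SMe, losing 12 mass units and staying unsaturated. You get two positional isomers, probably through an allylic cation, so don't catalogue them as two sponge metabolites. Tris(methylthio) products at 520 remain a minority despite the long incubation.

Examine successive scans through the 426 peak, since the isomers overlap. Subtract 86 from each isomer's sulfur-containing cleavage ion to obtain the masses flanking the three-carbon allylic unit. They should sum to 340. The tris fragments should equal those same masses plus 60.

Next, hydrogenate some unhydrolyzed sample over Adams' catalyst, acetylate and methylate. Alpha cleavage reveals which end of the unit held oxygen, and the other two carbons held your double bond.

Starting from the free alcohol would favor the normal bis adduct, but subsequent acetonitrile/HCl hydrolysis would bring you back to mostly thioethers. Evidence for long natural chains is only qualitative, so check the proportions in your own chromatogram.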